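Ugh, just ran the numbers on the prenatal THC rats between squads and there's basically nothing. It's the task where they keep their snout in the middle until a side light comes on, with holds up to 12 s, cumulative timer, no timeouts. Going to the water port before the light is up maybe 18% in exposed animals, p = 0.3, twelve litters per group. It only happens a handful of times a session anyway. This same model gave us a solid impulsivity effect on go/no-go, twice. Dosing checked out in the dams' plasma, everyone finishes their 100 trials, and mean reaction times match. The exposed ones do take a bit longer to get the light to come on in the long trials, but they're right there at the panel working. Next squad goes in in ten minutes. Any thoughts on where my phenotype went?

It may be hiding in that extra time to get the light on. With a cumulative timer and no timeouts, a rat can pull out, poke back in and lose almost nothing. These incomplete premature responses can be several times more frequent than early port visits. Your exposed animals may be making more of them, which your measure misses, whereas go/no-go counts the first slip.

Run the next squad unchanged, and just check that center port entries and exits are being saved with timestamps. If they aren't, get a camera on whichever boxes you can.

Afterward, count quick withdrawals and returns before the light per trial, reporting them separately from port visits. Plot both, and the first unbroken hold duration, against required hold. I'd expect more breaks in exposed rats, with the gap widening toward 12 s. Easy trials can dilute that, so split short and long holds at a point chosen beforehand, say 4 s. Set aside beam flickers under roughly 100 ms, checking that cutoff on video blind to group, and keep litter as the unit or a random effect. Extra breaks could also reflect hyperactivity, so check activity separately. If they make the same number of breaks but stay out longer, that points more toward distraction.

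If the holds look alike, finish this run, then add a few sessions where withdrawal resets the timer, starting with shorter holds. The deficit may only show when failing to wait costs something. With so few port visits, your 18% is too imprecise to rule an effect out.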